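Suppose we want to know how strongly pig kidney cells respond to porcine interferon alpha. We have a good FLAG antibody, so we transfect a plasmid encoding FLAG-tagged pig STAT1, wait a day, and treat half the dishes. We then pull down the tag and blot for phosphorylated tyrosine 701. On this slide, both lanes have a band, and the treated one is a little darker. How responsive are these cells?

You can't tell yet. Transiently overexpressed STAT1 can become phosphorylated without type I interferon signaling, which shrinks the apparent induction and can make defective cells look healthy. You might blame interferon provoked by the plasmid, but that needs testing. Transfect normal and IFNAR1-knockout cells, and run each with and without treatment. In every lane, divide phospho-Y701 by total STAT1, then compare treated with untreated. Any band remaining in the knockout cannot be credited to that receptor. Evidence for this background is limited, and some systems lack it for unknown reasons, so check yours.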